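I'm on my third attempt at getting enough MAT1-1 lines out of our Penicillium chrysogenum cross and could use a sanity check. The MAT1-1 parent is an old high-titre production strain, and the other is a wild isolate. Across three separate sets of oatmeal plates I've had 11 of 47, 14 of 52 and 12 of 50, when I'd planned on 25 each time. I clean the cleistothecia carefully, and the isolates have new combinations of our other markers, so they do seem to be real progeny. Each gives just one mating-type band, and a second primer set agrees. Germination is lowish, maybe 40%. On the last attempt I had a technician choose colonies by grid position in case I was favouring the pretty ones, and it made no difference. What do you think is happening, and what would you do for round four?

The skew looks real, and my best bet is that the production parent carries something linked to MAT1-1 that reduces ascospore survival. You have 37 of 149, or 25%, consistently across three attempts, which is far from a chance departure from half. Your marker, primer and grid checks make parental carryover, mistyping and picking bias unlikely.

Production strains went through repeated mutagenesis and carry both harmful mutations and chromosome rearrangements, so their viable progeny need not segregate 1:1, however randomly you pick. A linked defect, or an incompatibility with the wild background, would remove MAT1-1 spores preferentially. Rearrangements could also explain much of the poor germination, although a simple translocation alone should cost both mating types equally. The other possibility worth testing is that MAT1-1 spores are alive but slow, since even grid picking only samples colonies that have appeared.

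For round four, I would keep the cross and plan on one in four. Typing 100 isolates gives you 25 on average but leaves you short nearly half the time, whereas 130 gives about a 95% chance of reaching 25. Your counts allow a true fraction as low as about 19%, so budget for 180 if this round must be the last. These are established isolates, so pick extra to cover losses during purification. If you kept the earlier 37 and don't need a single batch, you may already have enough. Leftover ascospores or mature plates would also save you weeks of crossing.

Plate thinly on rich medium, pick every colony on each plate you use, mark them by the day they appear, and keep collecting for a week beyond your usual time, removing early colonies before they sporulate. If late colonies are enriched for MAT1-1, delayed growth is contributing and you can favour those. If the ratio stays the same, the spores are probably dying, and picking more is the practical answer.

The survivors may be a biased sample, enriched for wild DNA near MAT, which matters if you are mapping. Typing a few markers on either side would help locate the problem. If you will be crossing repeatedly, backcross a vigorous, well-producing MAT1-1 offspring, which may have lost the defect. Each pair of parents can give a different ratio, so type 50 to 100 unselected progeny before sizing that experiment. Check penicillin titre early, because it will segregate too.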